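An Alzheimer's researcher would naturally take a band near 56 kDa, stained by an amyloid antibody, for an amyloid oligomer. I've been reading that mice with mutant human tau but no human amyloid precursor can show much the same band, possibly through cross-reaction with tau. So a trusted reagent plus the right size can still mislead.

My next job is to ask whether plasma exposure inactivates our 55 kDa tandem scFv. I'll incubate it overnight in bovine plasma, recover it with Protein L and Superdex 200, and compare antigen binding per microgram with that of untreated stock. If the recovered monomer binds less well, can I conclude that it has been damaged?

I too would be relying on one reagent and one size, and any lookalike passing both gets booked as the real thing. Protein L is my antibody, and the monomer peak is my band. Extra protein there would lower binding per microgram, so I could report damage that never occurred.

The charts won't protect me. Protein L eluates from bovine plasma can include IgG, albumin–product complexes and a kappa species around 50 kDa that accompanies monomer through the column.

I'll put the neutralized eluate over Protein G, which catches IgG and should let my Fc-free fragment through, and check recovery. Plasma alone will get identical treatment. Since kappa may persist, I'll silver-stain 500 ng per fraction, watching for a band that drops to 25 kDa on reduction, and normalize binding to intact product measured by blot.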